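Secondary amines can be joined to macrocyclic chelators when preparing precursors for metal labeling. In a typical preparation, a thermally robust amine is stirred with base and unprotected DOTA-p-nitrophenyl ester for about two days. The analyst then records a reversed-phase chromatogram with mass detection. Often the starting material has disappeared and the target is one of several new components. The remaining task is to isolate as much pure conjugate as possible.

Direct chromatography can sacrifice yield, because some of these components may be the conjugate itself, carrying up to three additional p-nitrophenyl groups on its chelator. Such species elute after the target and exceed its mass by 121.02, 242.04 or 363.06. They revert to the target on warming.

When they are detected, the still-basic mixture is stirred at 70 °C for approximately 3 hours before concentration. Their loss is confirmed by LC-MS, and HPLC follows. The treatment is unnecessary in their absence and unsuitable for antibodies or other substrates damaged by warm base.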